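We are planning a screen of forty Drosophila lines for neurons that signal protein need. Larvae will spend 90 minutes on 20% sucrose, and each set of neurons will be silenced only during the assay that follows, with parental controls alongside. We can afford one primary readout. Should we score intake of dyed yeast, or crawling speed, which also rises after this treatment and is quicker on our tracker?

Developmental defects are the usual objection to such screens, but silencing only during the assay avoids them. What matters more is that you are treating two effects of a manipulation as interchangeable. If the manipulation disturbs more than one internal state, each effect may report a different state, and a screen finds the machinery behind whichever one you score.

Here the sugar both excludes protein and, being so concentrated, probably dehydrates the animals. A speed screen could hand you neurons for water balance labelled as protein sensors, while missing the cells you want.

Score yeast intake. Larvae treated this way drink about double the normal amount, and a quarter of an hour on water returns their crawling to roughly fed levels with no protein supplied. The fact that they also eat more yeast does not make speed a measure of protein hunger.

Then validate each behaviour with its own rescue. Confirm that control larvae eat normal amounts of yeast after complete food containing 20% sucrose. For any hit whose movement interests you, compare larvae given 15 minutes on water with fed larvae and larvae still on sugar before assigning that movement to protein.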